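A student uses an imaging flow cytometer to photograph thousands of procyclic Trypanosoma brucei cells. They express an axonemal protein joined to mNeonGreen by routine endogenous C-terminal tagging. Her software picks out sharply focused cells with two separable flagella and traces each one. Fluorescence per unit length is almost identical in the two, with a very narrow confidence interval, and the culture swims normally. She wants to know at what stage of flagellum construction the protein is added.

**Question 1. What can she conclude from so many cells?**

She can conclude that the fusion enters growing axonemes. The native protein might still arrive later, because C-terminal tagging can abolish enrichment in the old flagellum without changing where a protein sits. Possible causes are replacement of the regulatory 3′ untranslated region (UTR) and disruption of interactions that delay entry. Every cell passing through the cytometer carries the same construct, so large numbers only measure any artefact more precisely. Normal swimming is no safeguard, since even deleting a microtubule inner protein usually leaves speed unchanged.

**Question 2. Which experiment should come next?**

Above all, she needs a separate N-terminal line with its native 3′ UTR. She should use mNeonGreen again, as a slowly maturing fluorophore can make an early protein seem late, and note which UTR each construct replaces.

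She then runs both lines with a DNA stain, gates on two kinetoplasts and one nucleus, and labels the posterior flagellum as new. After subtracting background and setting aside signals too faint to interpret, she calculates this ratio for each cell:

R = (new intensity ÷ new length) ÷ (old intensity ÷ old length).

Each line gets its own plot of R against new flagellum length.

**Question 3. How should she read the plots?**

If both stay near one, addition during assembly is supported. If only the N-terminal values fall below one, her original tag may have hidden late addition. However, N-terminal tagging usually replaces the 5′ UTR and can also perturb a protein. Any conflict, or enrichment in new flagella, therefore calls for antibody staining or electron microscopy of the structure in wild-type cells. A C-terminal fusion that keeps the native 3′ UTR helps distinguish altered regulation from tag interference. The artefact is known from very few proteins, so she should test for it without assuming it.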